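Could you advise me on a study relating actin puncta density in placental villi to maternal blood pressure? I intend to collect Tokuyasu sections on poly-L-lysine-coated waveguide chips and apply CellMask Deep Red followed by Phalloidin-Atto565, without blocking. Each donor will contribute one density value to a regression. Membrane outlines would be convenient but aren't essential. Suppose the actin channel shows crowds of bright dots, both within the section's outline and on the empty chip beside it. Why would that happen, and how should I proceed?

Take CellMask out of the staining for every section you will count. Together with phalloidin, it can produce dense bright spots on the chip surface in this preparation, and phalloidin without the membrane dye does not give them. Counted as puncta, they would corrupt the densities entering your regression.

Nobody knows the mechanism. The stains may interact directly, CellMask on the coating may trap phalloidin, or CellMask aggregates may bleed through into the actin channel. What is certain is that anything fluorescent on a waveguide sits in the strongest excitation, so deposits stand out. The evidence for the spots is qualitative, so there is no correction factor to apply.

Prepare fresh sections as follows.

1. Remove the sucrose-methylcellulose with three 10-minute PBS washes at 37 °C. This is workable for placenta, although the best temperature varies between samples.
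2. Apply Phalloidin-Atto565 at 1:100 in PBS for 15 minutes, then wash twice in PBS for 5 minutes each.
3. Apply Sytox Green at 1:500 for 10 minutes, and repeat both washes.

Changing to Atto647N phalloidin or CellMask Orange is no remedy, since the spots occur with those too. Bleaching the membrane dye can reduce its separate background, but don't rely on it to clear spots. Blocking and reversing the staining order are unproven.

If you later need membranes as well, stain neighboring sections in separate wells with phalloidin alone, CellMask alone and both. Image every channel with identical settings, at low and high magnification, on and off tissue. Spots with a single stain point to its own aggregation, sticking or bleed-through. With no spots you can co-stain, and spots that require both stains can be masked if they stay off the tissue.

Yours would overlap tissue, where excluding them could discard real puncta. Base the regression on sections without CellMask, and put any membrane staining on adjacent sections on separate chips, accepting the loss of fine colocalization.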